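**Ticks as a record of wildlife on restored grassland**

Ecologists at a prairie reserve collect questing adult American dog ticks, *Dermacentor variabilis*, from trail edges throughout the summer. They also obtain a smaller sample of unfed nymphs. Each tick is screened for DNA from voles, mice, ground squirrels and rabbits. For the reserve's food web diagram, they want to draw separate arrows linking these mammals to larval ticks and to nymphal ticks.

Begin by marking every host found in an adult as "larval or nymphal meal, stage unresolved." This applies even when only one host appears, and regardless of signal strength or supposed preference.

Three-host ticks digest blood within midgut cells, where remnants can remain through successive molts. In adult *Ixodes ricinus*, the larval meal can be detected about as often as the nymphal meal, and may be the only one found. Drawing every adult detection as a nymphal arrow would credit hosts of larvae with feeding nymphs. The evidence is narrow, varies among laboratories, and may not transfer to dog ticks. Check it by testing adults reared on a different known host at each stage.

Build the diagram as follows.

1. Test all extracts three times, since scarce template is easily missed.
2. Accept two hosts in an adult as two possible meals, provided negative controls are clean and cross-reaction is ruled out. Look for contamination or interrupted feeding when an adult exceeds two hosts or a nymph exceeds one.
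3. For adults and nymphs separately, divide each host's detections by all host detections, counting it once per tick. Leave these shares of detected meals uncorrected for blood DNA content.
4. Draw the larval arrows from the unfed nymphs, which have had just one meal.
5. Examine detection rates and shares by collection date. Signals fade unevenly among hosts, which can imitate a seasonal change in feeding.
6. Test each proposed nymphal arrow with (A − fL)/(1 − f), where A is the host's share in adults, L its share in unfed nymphs, and f the larval fraction of adult detections. This approximation requires similar cohorts and detectability. Try a broad range of f instead of a laboratory value, omit negative results, and retain only conclusions that survive the whole range.

Leave the nymphal arrows provisional until nymphs collected from trapped mammals support them.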